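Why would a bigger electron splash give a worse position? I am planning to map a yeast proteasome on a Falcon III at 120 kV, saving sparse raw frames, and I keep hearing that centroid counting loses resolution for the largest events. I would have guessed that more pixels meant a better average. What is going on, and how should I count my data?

Spread each event of five or more pixels evenly over its footprint, and use centroids only for the smaller ones.

More pixels improve an average only if they tell you where the electron entered. When this 300 kV detector runs at 120 kV, roughly a quarter of events reach five pixels or more, and their centroids do lose fine detail. The likely explanation is that backscattered electrons deposit weak charge away from the entry point and pull the average towards it. That would fit the way the alternatives rank, with the brightest pixel beating the centroid and the unweighted geometric centre doing worst, but the ranking does not prove the cause. Even spreading beats all three at this voltage, probably because it suppresses noise.

The procedure is short.

1. Apply gain correction to your raw frames, threshold them, and join connected pixels into events. Do this before any conversion to a position-only format such as EER, which loses the shapes.

2. Put events of one to four pixels at their sub-pixel centroids. This is partly to save storage, since intensity-weighted spreading does better for three- and four-pixel events at 120 kV.

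3. For every remaining event, count its pixels, N, and add 1/N to each. A five-pixel splash becomes five contributions of 0.2.

4. Run the resulting movies through motion correction and all later stages.

Most electrons are treated just as before, so expect only about 0.1 Å or less in the whole map if alignments stay fixed. Full reprocessing can raise the gain to about half an ångström for a mid-sized complex, although the extra could come from changes in motion correction, alignment, particle selection or defocus fitting.

The benefit does not depend on settling the mechanism, so count your proteasome data this way from the start.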